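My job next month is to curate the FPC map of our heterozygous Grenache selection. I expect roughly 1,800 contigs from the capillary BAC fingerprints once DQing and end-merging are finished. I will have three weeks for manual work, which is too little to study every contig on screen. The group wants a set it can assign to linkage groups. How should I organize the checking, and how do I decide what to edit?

My instinct is to review the weakest merges and tighten the cutoff on anything odd. That would leave a hole. In heterozygous grapevine, clones from different chromosomes can be joined in the first build or early DQing, and most such contigs stay intact at 1e-60. The DQer leaves them because it merely raises stringency, and strongly overlapping band patterns still qualify. My edits must rest on independent anchors.

First, I'll save the build before any merging and gather whatever mapped markers and BAC end sequences we can get. After repeat masking, I'll keep reference alignments with 90% identity across 80% of the read and fewer than 5 hits. A clone qualifies only when both ends match, consistently oriented and under 300 kbp apart.

Second, I'll tabulate chromosomes by contig. Two or more clones on one chromosome plus two or more on another make a chimera. One discordant clone is insufficient. The table will say nothing about misjoins inside a chromosome.

Third, I'll divide Q clones by total clones for each contig. Surviving chimeras mostly sit at about 20% or above, but other labs' results are mixed, so I need to see whether this predicts anything here. I'll compare the proportion of chimeras in that group with the proportion among low-Q contigs having similar sizes and numbers of anchors. A handful of cases won't settle it. If the high group is clearly worse, I'll try spending my three weeks in descending Q order. If it isn't, I'll spread the anchor screen across the map.

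Fourth, I'll search the saved build for every false join, to learn which stage deserves attention.

Last come the edits. Where chromosomes switch exactly at an end-merge, I'll undo it. Other confirmed chimeras get a rebuild at 1e-60, then a manual split by anchors if necessary, and each piece must map to one region. A Q-rich contig anchored throughout to one continuous region may need reordering, but I'll leave it joined.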